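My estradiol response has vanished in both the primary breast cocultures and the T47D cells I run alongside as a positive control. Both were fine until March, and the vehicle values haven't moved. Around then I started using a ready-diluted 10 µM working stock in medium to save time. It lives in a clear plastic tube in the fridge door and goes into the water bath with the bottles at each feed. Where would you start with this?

Start with the working stock, since both cultures failed when it arrived. Estradiol in medium can stick to plastic and deteriorate with repeated warming and light.

1. Discard it and return to a 1 to 10 mM ethanol stock, aliquoted in amber glass at −20°C. Dilute freshly into warmed medium at each feed, matching the vehicle at 0.1% ethanol or less.
2. To confirm, keep a little of the old stock and compare it with fresh at 1 nM in hormone-deprived T47D, measuring GREB1 or PGR mRNA at 24 hours.
3. If fresh also fails, remake it from new powder, then check any medium or serum lots changed in March and thaw earlier cells.

To save time, keep small, ready-diluted 1,000× aliquots in ethanol instead.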